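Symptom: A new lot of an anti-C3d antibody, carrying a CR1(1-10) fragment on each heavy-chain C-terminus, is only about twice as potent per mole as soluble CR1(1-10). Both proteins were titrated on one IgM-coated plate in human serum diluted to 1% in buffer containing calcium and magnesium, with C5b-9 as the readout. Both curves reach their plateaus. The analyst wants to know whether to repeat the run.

Curves like these arise when IgM triggers the classical pathway, whose convertases are built on C4b. A twofold gain would be a warning in an alternative-pathway assay, where tethered CR1 units probably grip neighboring C3b molecules and give about 6 to 12 times the monomer's potency. IgM coating and 1% serum make this a classical assay, which shows no comparable synergy. Counting domains therefore works here. Divide the monomer's molar IC50 by the fusion's and expect about two, provisionally 1 to 3. Record this result as passing, with no repeat needed.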